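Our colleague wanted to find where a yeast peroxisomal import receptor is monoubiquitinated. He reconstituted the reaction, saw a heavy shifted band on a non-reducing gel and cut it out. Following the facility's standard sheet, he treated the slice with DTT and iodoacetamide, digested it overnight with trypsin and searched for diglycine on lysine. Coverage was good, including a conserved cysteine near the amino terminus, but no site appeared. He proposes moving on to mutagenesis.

The mapping deserves another attempt. DTT would have released ubiquitin from that cysteine, and the search could not have reported it anyway. With such a heavy band, the gel workflow itself is reasonable. Enough cysteine- or serine-linked diglycine can outlast even boiling and overnight trypsin to be identified.

He should repeat it without thiol reductants and drop iodoacetamide, which can counterfeit the remnant by adding twice. The search should allow 114.0429 Da on lysine, cysteine, serine and threonine. Any hit needs accurate mass, fragments excluding neighbouring residues and absence from a no-ATP reaction.

Because survival is not widely established, he should include an E2 and its active-site serine mutant, each charged using E1, ubiquitin and magnesium ATP. Failure of these standards would point to the preparation.

Their success would not exclude losses from the receptor, as heat and hours at pH 8 can still remove esters. Weaker preparations belong in room-temperature SDS. If the site stays missing, he should test a three-hour, pH 5 digest with Arg-C Ultra and Lys-C on both receptor and standards.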